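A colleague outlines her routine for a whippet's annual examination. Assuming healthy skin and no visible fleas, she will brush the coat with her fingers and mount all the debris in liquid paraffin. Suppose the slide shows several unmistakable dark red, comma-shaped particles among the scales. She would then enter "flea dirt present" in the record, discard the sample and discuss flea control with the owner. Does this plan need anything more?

The plan is sound as written.

There is a circumstance in which I would ask for more. In fingertip brushings from dogs without visible fleas or extensive skin lesions, microscopy reads positive less often than wetting the debris on blotting paper, mainly when contamination is light. That matters when a slide shows nothing and a trace would change the treatment. For that situation, it is worth holding some debris back from the paraffin.

Her entry, however, would rest on a slide showing several characteristic particles. She would have seen the flea dirt directly. It makes no difference here whether paper's extra positives are fragments that microscopists overlook or stains from bloody crusts. A halo would only repeat her finding, and a blank paper would not undo it, because one portion of a sample can hold dirt while another does not.

With that slide, there is no reason to brush the whippet again or run a second test. She should record flea dirt as present and go ahead with the conversation about flea control.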